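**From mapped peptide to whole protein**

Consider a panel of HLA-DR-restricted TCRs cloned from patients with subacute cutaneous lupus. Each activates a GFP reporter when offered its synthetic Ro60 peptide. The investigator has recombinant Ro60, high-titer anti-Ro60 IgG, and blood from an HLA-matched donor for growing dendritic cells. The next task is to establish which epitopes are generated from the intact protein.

An unloaded dendritic cell still contains Ro60. If it displays the relevant peptide, a specific reporter may be nearly fully activated at baseline, and demanding a further rise would misclassify the epitope as cryptic.

The baseline therefore needs its own test. Apply HLA-DR-blocking antibody or isotype (10 µg/mL) to unloaded as well as loaded cells. Run the donor's monocytes in parallel, since these weaker presenters may leave room to see added antigen.

Preincubate Ro60 with patient IgG for one hour, for final concentrations of 2 and 20 µg/mL respectively. Load dendritic cells during overnight LPS maturation, then culture 50,000 presenters with 50,000 reporters overnight. Controls comprise reporter alone, free protein, patient IgG alone, protein with healthy IgG, peptide, and an irrelevant TCR.

Score two differences in GFP-positive percentage. Loaded minus unloaded, if blockable, measures recognition of added protein. Unloaded isotype minus unloaded blockade detects possible endogenous presentation. Either difference, when it exceeds control variation, justifies retaining a TCR.

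How often such baseline activation occurs is unknown. Verify its source by Ro60 knockdown and with additional donors sharing only the restricting allele.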